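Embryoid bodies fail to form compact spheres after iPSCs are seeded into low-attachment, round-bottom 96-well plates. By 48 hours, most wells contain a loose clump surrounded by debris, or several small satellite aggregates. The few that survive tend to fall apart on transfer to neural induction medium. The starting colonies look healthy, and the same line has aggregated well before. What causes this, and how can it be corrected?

The likeliest cause is cell death after dissociation, usually from inadequate ROCK inhibition or harsh handling. Repeat with fresh Y-27632 and a gentler harvest, then work down this list.

- The inhibitor may be degraded or too dilute. Use a new aliquot at 10 to 20 µM, or 50 µM for Lancaster-type protocols, and leave it in for the first 48 hours.
- The cells may be stressed despite looking healthy. Harvest at 70 to 80% confluence, limit Accutase to about five minutes, pipette gently and seed promptly. Aim for over 90% viability and about 9,000 live cells per well.
- The cells may not be collecting together, which produces satellites. Spin the plate at 100 g for three minutes and leave it undisturbed for 24 hours.
- The medium or plate lot may have changed. Make fresh medium and try another lot of ultra-low-attachment plates.

One test plate comparing old and fresh inhibitor across short and usual digestions, plus an unspun duplicate, should separate these within two days. Abundant dead cells point to survival, while scattered live clusters point to settling or the plate.

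If nothing helps, test for mycoplasma and thaw an earlier passage. Transfer only smooth-edged bodies of about 400 to 600 µm, using a wide-bore tip.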